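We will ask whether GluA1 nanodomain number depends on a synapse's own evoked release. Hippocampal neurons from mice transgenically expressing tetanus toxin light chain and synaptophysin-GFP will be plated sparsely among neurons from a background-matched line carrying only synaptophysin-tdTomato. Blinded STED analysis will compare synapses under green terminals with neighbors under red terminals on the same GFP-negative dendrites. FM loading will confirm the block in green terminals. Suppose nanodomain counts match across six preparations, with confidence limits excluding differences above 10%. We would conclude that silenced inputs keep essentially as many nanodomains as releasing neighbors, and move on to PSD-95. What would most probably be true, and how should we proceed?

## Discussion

Could the toxin be acting in the receiving cell? That would matter, because it can impair postsynaptic receptor delivery and flatten the comparison. But you score GFP-negative dendrites. The light chain alone also lacks the machinery to enter neighboring neurons. I consider that risk small.

Could the red terminals be silenced too? They come from a separate line with no toxin gene. Both classes carry their own label, so a dim green terminal will not be mistaken for a control. FM loading checks the block directly. Mature hippocampal cultures normally fire on their own, and a few silenced cells should not stop that.

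What about spontaneous release or spillover? Some glutamate probably still reaches the silenced synapses. Yet your question concerns a synapse's own evoked release, and that is what you remove. Comparing neighbors on one dendrite also controls for cell-wide scaling.

Is an equal count believable? I think so. Excitatory synapses can assemble without evoked release. They might hold fewer receptors per nanodomain, but you are making a claim about number. STED can merge very close domains, so the count refers to resolvable ones, as usual. Blinding and tight limits across six preparations make this an informative null.

Most probably, then, silenced inputs really do keep essentially as many GluA1 nanodomains as their releasing neighbors in these cultures. Given that result, I would be fairly confident in your conclusion. Report it with the 10% bound and move on to PSD-95.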